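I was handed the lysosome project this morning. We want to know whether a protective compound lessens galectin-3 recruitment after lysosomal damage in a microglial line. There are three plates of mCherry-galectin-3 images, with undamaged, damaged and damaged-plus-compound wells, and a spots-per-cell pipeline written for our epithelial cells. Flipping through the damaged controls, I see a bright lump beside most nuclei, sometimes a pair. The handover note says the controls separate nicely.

The routine thing would be to run the pipeline and compare counts, but a lump that loses half its galectin is still one lump. The good controls don't reassure me. They show that counting can tell none from some, whereas I need to tell some from less.

So I'm fixing my main readouts now, before opening the compound wells. One is the summed punctum area in each cell. The other is mean punctum fluorescence divided by the mean in the rest of that cell's cytoplasm, which should help with uneven reporter expression. I must first check that the old upper size limit isn't discarding the lumps. Empty cells get an area of zero and no ratio, and I'll tabulate how common they are.

I'll show counts alongside for all three plates. If area and ratio fall while counts hold, that supports reduced recruitment at this time point, provided cell numbers are intact and a lysosomal marker shows the organelles haven't simply regrouped. Flat counts alone would settle nothing.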